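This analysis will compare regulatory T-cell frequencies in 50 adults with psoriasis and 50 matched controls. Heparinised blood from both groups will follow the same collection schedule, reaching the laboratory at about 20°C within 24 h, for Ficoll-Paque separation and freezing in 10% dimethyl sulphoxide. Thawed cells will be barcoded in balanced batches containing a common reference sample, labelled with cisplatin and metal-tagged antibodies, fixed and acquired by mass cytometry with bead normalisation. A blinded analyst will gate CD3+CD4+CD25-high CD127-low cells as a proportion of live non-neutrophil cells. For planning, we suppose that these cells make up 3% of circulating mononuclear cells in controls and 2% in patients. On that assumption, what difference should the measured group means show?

If this comparison came out wrong despite good bead and reference data, I'd look before freezing, since those controls can't see what happened in the blood tube. During a day's wait, neutrophils can become less dense and enter the Ficoll layer, and psoriasis can add low-density neutrophils of its own. They could dilute the patients' regulatory T cells and exaggerate the deficit. Here, though, the denominator excludes neutrophils and dead cells. Even if unrecognised contaminants made up a tenth of the patients' denominator, 2% would only become 1.8%.

I'd also consider whether storage and thawing lose regulatory T cells or blur the CD25 and CD127 gate. Some drift is plausible, but both groups receive the same handling. Erasing the difference would require losing about a third of the controls' cells while sparing the patients', and I see no reason for such selectivity. A shared loss would merely shrink both values proportionally.

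I'd therefore expect means near 3% in controls and 2% in patients, because live non-neutrophil cells closely approximate mononuclear cells. Patients should be about one percentage point lower, a relative reduction of roughly one third.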